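A dairy microbiologist would naturally assume that storing milk in ethanol rules out digesting away the cow's DNA, because injured bacteria would have theirs digested too. In fact, for unknown reasons, enough bacterial DNA can remain to reveal scarce organisms. Omitting the digestion leaves them buried under host sequence.

A histologist may likewise spend two days antibody-staining a fluorescent protein supposedly extinguished by paraffin processing. An abundant one can often be seen directly, probably because only some molecules need survive. Each worker pays for underrating what a treatment leaves behind.

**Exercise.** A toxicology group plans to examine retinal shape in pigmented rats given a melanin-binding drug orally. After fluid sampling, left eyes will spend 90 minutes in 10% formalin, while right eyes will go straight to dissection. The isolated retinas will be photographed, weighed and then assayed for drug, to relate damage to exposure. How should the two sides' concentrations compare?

**Solution.** One set of samples passes through a bath that seems certain to deplete it. Such expectations often fail, since a molecule's fate can differ from that of the living tissue. Like the bacterial DNA and the fluorescent protein, the drug may largely persist, though not necessarily by the same mechanism.

The left retinas may well read lower anyway. Fresh retinas carry more drug-rich pigment and so read too high. Blaming the whole gap on leaching would mean discarding the cleaner samples.

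Ninety minutes of fixation improves separation at a far smaller cost than diffusion would suggest. On limited evidence, expect overall levels within roughly 30–40% of fresh values in pigmented eyes, but only half to two-thirds of them in albino cornea and posterior tissue. The group should use fixed eyes for retinal exposure and check separation histologically. To estimate loss, they should reserve some pairs and compare retina, pigmented layers and sclera as one piece, recognising that this cannot reveal shifts between layers.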